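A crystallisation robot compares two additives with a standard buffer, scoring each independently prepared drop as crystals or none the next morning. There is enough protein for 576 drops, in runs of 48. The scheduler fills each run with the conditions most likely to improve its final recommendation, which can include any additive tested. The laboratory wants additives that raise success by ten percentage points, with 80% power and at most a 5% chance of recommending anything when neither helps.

Each drop is a binary trial, so a uniform prior gives each condition a Beta(1 + successes, 1 + failures) posterior. Four decisions are possible: neither additive clears the margin, only the first does, only the second does, or both do. Let P be the largest of their posterior probabilities. If a wrong decision costs Q, deciding now has expected loss Q(1 − P).

The next run's counts have beta-binomial predictive distributions. For each permitted set of continuing conditions, average the updated P over those counts and subtract the current P. Call this gain G, and choose the set that maximises it. A run costing C saves QG in expectation, so stop when G ≤ C/Q.

Nothing in this argument limits false positives. An additive with lucky early drops can look settled, offer little gain and receive no more protein, yet still be recommended. An unlucky buffer estimate can be frozen too, flattering both additives. This explanation is likely but untested. Expect dropping to raise error even with all 576 drops used and the final rule unchanged. The protection is more data before any condition can be dropped, which sets the order of calibration.

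1. Simulate 576 equally allocated drops in one stage. Require adequate power and error below 5% with room to spare, or revise the size or margin.
2. Add dropping, holding the total fixed. With both additives inert, enlarge the first stage by 48 drops at a time until familywise error is at most 5%.
3. Check power with a useful additive. Save every stage's gain and best decision in both scenarios.
4. To save protein, replay these records over a grid of C/Q and keep the largest value satisfying both targets.
5. Validate with new simulations. Using 5,000 gives a standard error of about 0.3 percentage points near 5%.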